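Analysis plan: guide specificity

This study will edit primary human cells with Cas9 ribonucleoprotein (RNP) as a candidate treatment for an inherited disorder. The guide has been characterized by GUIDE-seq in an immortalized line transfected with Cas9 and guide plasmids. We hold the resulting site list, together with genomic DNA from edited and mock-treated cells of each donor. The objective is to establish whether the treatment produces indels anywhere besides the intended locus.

The primary analysis will cover both experimentally detected and computationally predicted sites, all measured in the primary cells. Although sustained plasmid expression usually increases off-target editing, the cell-line list cannot serve as a worst case. Tag capture can miss rare breaks, and sites can rank differently between systems. Every listed site could therefore be negative while an unlisted one is edited.

**Panel.** We will search the genome with COSMID, allowing up to three mismatches in the 19 PAM-proximal bases, and add all GUIDE-seq hits. We expect dozens of sites. None will be excluded for being negative in the line.

**Measurement.** Each site will be deep-sequenced after editing with the intended nuclease, dose and delivery, and compared with its donor-matched control. Weak signals will be retested in independent donors, including patients where available.

**Contingency.** Confirmed sites will be resequenced with high-fidelity Cas9, alongside checks of on-target editing and viability.

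**Reporting.** We will state nomination methods, sites tested per nuclease and the detection limit. Unnominated sites, large deletions and rearrangements remain outside this analysis.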